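A toxicologist would naturally assume that if a control drug makes kidney cells on a chip release the injury marker KIM-1, any harmful compound will too. Yet some compounds kill the cells while the marker stays flat, possibly by hindering its shedding.

Immunologists meet something similar when checking whether T cells attack normal tissue. The cells may discharge their killing granules while making almost no TNFα, a signalling protein, probably because making it takes stronger stimulation. In each case, a response that is obvious in one sample can be missing from another true positive.

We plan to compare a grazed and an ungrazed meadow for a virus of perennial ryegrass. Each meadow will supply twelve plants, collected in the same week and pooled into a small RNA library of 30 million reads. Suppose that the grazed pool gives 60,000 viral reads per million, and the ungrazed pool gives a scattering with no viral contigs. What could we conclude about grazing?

It is tempting to say that one plant must contribute at least 5,000 reads per million, so we couldn't have missed it. That lets one sample vouch for another through a response they need not share. The grazed pool is our control drug, and viral small RNA is our marker. Its yield depends on host silencing as well as virus abundance. Weak silencing may be why some infections barely register, and we could invent a grazing effect by overlooking them.

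The strong pool sets no detection limit for the other. All twelve ungrazed plants could be positive by RT-PCR, while the grazed result establishes only that at least one is infected. For now, write "not detected by small RNA sequencing; number infected undetermined." Keep individual extracts, test both pools by RT-PCR with controls, and confirm the products by sequencing. Test every plant in whichever pools amplify, and compare the proportions infected, with binomial intervals.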